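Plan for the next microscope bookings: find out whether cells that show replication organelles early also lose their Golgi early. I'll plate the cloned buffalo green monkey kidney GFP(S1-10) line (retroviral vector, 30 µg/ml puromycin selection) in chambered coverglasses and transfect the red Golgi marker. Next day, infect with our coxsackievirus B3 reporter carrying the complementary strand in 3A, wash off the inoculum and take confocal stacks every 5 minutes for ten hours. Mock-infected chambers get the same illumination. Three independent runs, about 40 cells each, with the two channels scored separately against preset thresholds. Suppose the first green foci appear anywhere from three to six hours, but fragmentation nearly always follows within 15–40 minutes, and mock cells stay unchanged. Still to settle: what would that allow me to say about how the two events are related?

I could say that the two events are closely coupled in time: cells that show 3A foci early also lose their Golgi early, with visible fragmentation following within about 15–40 minutes. Onset varies over three hours while the interval varies by only about 25 minutes, so fragmentation tracks each cell's progress through infection much better than time since inoculation. The interval spans three to eight frames, enough to resolve, and unchanged mocks argue against light damage or marker toxicity.

Could this selected clone, constantly making GFP(S1-10), support infection unusually well or poorly? That could shift the onset times, but each cell supplies its own comparison on the same background. Faster or slower infection would not by itself lock two otherwise unrelated events so closely together, so the conclusion stands.

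The order refers to detectable events, since GFP needs time to assemble and mature, and both could follow from accumulating viral protein without one causing the other. I'll keep the bookings, plot fragmentation time against first-focus time, and report the intervals for each run.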